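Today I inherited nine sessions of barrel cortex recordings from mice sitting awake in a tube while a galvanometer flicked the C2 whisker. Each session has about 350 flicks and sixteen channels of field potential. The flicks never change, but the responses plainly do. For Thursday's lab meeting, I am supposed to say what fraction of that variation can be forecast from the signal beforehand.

These responses vary partly because the mice drift between quiet and active waking, which changes power up to about 20 Hz. The anesthesia-derived ratio of 1–5 Hz to 1–50 Hz power could therefore cost me a third of the forecastable variance. I'll keep one layer 4 channel, since more are unlikely to help, and predict from onset level and the ratio. Within each session I'll cross-validate the numerator's edges, taking the upper one to at least 40 Hz. On Thursday I'll show held-out scores with their bands, beside those for 1–5 Hz.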